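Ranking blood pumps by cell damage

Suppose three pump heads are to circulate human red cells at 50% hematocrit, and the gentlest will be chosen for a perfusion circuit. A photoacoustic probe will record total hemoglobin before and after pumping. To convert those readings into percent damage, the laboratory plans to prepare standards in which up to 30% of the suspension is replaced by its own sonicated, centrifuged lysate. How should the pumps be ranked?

The ranking depends on whether the standards behave like pumped blood. Lysis only releases hemoglobin, so one expects a constant signal. Yet spun lysate lowers apparent total hemoglobin roughly one for one, and the reading follows the intact cells. Reduced scattering might be responsible, or centrifuging might remove hemoglobin and turn the lysate into a diluent. A pump discards nothing, so a curve made from these standards could understate its damage.

To read the standards, measure at 700 and 905 nm and divide each amplitude by fluence and gain. Solve the two absorption equations for oxyhemoglobin and deoxyhemoglobin, and add them to obtain T. The lysate fraction is 1 − T/T0, where T0 comes from an unlysed portion of the same suspension. This estimate often misses a few percent lysate, can be about ten points off at higher fractions, and has yet to be compared with a standard hemolysis assay.

Before ranking any pump, find out what happens when nothing is removed.

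1. Freeze-thaw part of the suspension, confirm lysis under the microscope and keep all the material.
2. Mix it 30:70 with intact suspension. Prepare an unlysed control and a 30:70 saline dilution too, making three preparations of the set.
3. Confirm that the lysate mixture and control contain equal hemoglobin, using an assay that lyses every cell.
4. Compare amplitudes at matched oxygenation, temperature, stirring and geometry. Saline must clearly lower the signal, or the comparison cannot be interpreted.

If the unspun lysate also lowers the signal, stop reporting that signal as total hemoglobin. The result does not identify the cause. Try a lysis curve made from unspun standards, and rank pumps with it only after validating it against a free-hemoglobin assay on pumped samples.

If only saline lowers the signal, keep the hemoglobin calibration up to 30% lysis and rank the pumps by free hemoglobin in the supernatant.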